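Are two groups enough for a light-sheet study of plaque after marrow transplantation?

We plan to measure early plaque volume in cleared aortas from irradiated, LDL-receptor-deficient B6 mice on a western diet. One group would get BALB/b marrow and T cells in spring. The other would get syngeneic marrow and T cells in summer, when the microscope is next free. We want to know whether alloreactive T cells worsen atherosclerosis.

Your groups differ in donor strain and transplant date as well as in T-cell alloreactivity, and better imaging cannot pull those apart. In these recipients, adding T cells to BALB/b marrow enlarges plaques, while adding them to B6 marrow has no detectable effect. Even so, BALB/b grafts can give less plaque than B6 grafts from another run, making a harmful response look protective. That gap might come from resistance carried in BALB/b marrow, from drift between runs, or from mismatch altering engraftment or immune recovery.

The picture is not the same in every lab, so build in your own check.

1. Randomize one cohort to four groups: marrow from each donor, with or without that donor's T cells.
2. Irradiate and transplant them together. One workable recipe is 9 Gy, then five million marrow cells intravenously, with five million splenic T cells where assigned.
3. From day ten, feed 21% fat and 0.15% cholesterol for eight weeks. Chow produces too little plaque.
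4. Image the root and whole aorta blind, spreading every group across your microscope sessions.
5. Measure chimerism, total cholesterol and lipoprotein fractions. BALB/b T cells raise total and VLDL cholesterol, so extra plaque could reflect lipids, arterial attack or both.
6. Compare the marrow-only groups. A difference reveals a baseline gap, without telling you whether genetics or mismatch produced it.
7. For each donor, subtract mean plaque volume with marrow alone from mean volume with T cells. Compare those increments through the donor-by-T-cell interaction in a two-way model.

If the marrow-only groups match, a concurrent two-group design is reasonable for later work. For now, transplant all four groups in spring, and credit alloreactivity only if T cells add more plaque with BALB/b than with B6.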